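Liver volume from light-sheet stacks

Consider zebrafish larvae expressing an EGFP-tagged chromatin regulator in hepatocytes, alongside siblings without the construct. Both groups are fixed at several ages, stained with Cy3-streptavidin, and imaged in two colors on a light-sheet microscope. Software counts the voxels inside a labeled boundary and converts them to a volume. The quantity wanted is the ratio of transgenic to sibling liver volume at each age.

Let V be true volume and f the fraction that a label reveals. Measured volume is fV, so using Cy3 throughout gives:

measured ratio = true ratio × f(Cy3, transgenic) / f(Cy3, sibling).

The fractions cancel only if they are equal. Streptavidin reports endogenous biotin, which makes f a property of hepatocyte state. With UHRF1 overexpression, staining disappears between five and seven days in transgenics alone. The measured ratio then approaches zero whatever the true volume, and optical sectioning cannot help.

Where such loss occurs, substitute the transgenic EGFP volume. The error factor becomes f(EGFP, transgenic) / f(Cy3, sibling), which is one if both labels fill the organ.

To test the substitution, segment transgenic livers independently in both colors while they still stain fully. In d = ln(EGFP volume / Cy3 volume), V cancels. Require d to be independent of size, and the confidence interval of exp(mean d) to sit near one relative to the effect sought. Then segment transgenics by EGFP and siblings by Cy3 at all ages. Disagreement calls for an independent reporter in both groups.

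Support is limited to areas in one model, and early agreement cannot prove later agreement, so verify some older boundaries anatomically.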